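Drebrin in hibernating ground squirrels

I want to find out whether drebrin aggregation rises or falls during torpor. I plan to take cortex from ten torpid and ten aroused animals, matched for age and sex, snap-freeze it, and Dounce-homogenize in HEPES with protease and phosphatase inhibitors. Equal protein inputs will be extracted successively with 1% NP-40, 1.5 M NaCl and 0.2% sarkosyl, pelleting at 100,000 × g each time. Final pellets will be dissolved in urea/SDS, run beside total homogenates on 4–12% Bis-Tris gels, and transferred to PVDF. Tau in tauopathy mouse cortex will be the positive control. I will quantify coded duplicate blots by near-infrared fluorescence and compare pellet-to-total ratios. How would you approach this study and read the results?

Drebrin could change state between the animal and the centrifuge, since torpor-related phosphorylation can reverse quickly on warming. Snap-freezing and phosphatase inhibitors address that reasonably well. Weak, temperature-dependent assemblies may still dissolve during hours of extraction, but that restricts the assay to stable material without invalidating it. Changes in drebrin abundance are covered by your pellet-to-total ratio, and both groups share any limitation in antibody recognition of the squirrel sequence.

The harder question is what carries drebrin into the pellet. Much of it enters the homogenizer bound to filamentous actin in dendritic spines, beside postsynaptic densities. NP-40 leaves much of that structure intact. High salt should release a good share of the drebrin, but postsynaptic density cores can survive 0.2% sarkosyl and will sediment at every spin. Even a little normally bound or trapped drebrin could therefore dominate a small final pellet.

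That matters here because spines retract and synaptic proteins redistribute during torpor, then recover within hours of arousal. A lower ratio in torpid animals could simply mean that less drebrin was attached to synaptic structures, while a higher one could reflect reorganized actin. The tau control shows that you recover robust fibrils, but cannot show that normal drebrin complexes have been removed.

I would keep the design with two additions. First, probe the same totals and pellets for actin and PSD-95. Second, before adding urea/SDS, re-extract part of each final pellet with 1 to 2% sarkosyl and spin again. A drebrin difference that persists after this treatment and does not follow either marker would support altered aggregation. One that follows the markers or washes out should be reported as altered solubility, possibly from spine remodelling. I am fairly sure that this ambiguity is real, but unsure how much of your signal it will explain.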